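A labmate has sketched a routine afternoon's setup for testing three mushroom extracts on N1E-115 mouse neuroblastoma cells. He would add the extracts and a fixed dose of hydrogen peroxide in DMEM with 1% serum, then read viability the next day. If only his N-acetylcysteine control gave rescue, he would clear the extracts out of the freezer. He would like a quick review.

Compare DMEM with Neurobasal/B27 at equal injury before throwing anything out. Titrate peroxide in each, measure viability and LDH leakage, and calculate what fraction of the damage each extract prevents.

In differentiated SH-SY5Y cells, carnosic acid protects in Neurobasal/B27 but goes undetected in low-serum DMEM at the same peroxide dose, while N-acetylcysteine works in both. That need not hold for N1E-115, but if it does, his control would give false reassurance. He should save any extract that protects in either medium.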